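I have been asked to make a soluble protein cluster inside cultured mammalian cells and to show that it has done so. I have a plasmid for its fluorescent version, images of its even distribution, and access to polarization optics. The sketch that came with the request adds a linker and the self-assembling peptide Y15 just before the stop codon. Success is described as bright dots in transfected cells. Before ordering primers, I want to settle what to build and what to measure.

I should move Y15 to the front: start, tag, short glycine linker, protein, stop. If the protein needs its N-terminus free, I will build start, protein, linker, tag, HA epitope, stop. The sketch leaves Y15 at the extreme C-terminus, where it can assemble poorly, so HA belongs there even if I never stain for it.

The evidence for this is narrow, the mechanism is unknown, and another tail might not work. I will therefore run both layouts beside the sketched one at matched expression. I will also keep all fifteen residues, because shortening the tag weakens assembly.

Dots are the wrong sole criterion. They seem to need the cargo's own oligomerization, so a monomer could cluster and still look smooth. If we need visible granules, I will co-express a tagged tetramer as a scaffold for my tagged protein. Tagged superfolder GFP (sfGFP), which dimerizes weakly, also forms dots, but they are mostly nuclear, so cytosolic work calls for a nuclear export signal.

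My controls will be the untagged protein and a fusion whose tag has a central proline to break the β-strand. After subtracting untransfected-cell background from each polarization channel, I will calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). Here I∥ and I⊥ are the parallel and perpendicular intensities, and G corrects detector bias. Energy transfer between packed fluorophores lowers r, by about half for a working sfGFP fusion.

If the cells look smooth and r is low, I probably have clusters too small to resolve. If r is unchanged too, I will revisit tag position and expression. For confirmation I will spin lysates, expecting assembled protein in the pellet and the controls mostly in solution.

I must also ask whether anyone needs these clusters to be liquid or reversible, since this tag makes solid-like assemblies.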